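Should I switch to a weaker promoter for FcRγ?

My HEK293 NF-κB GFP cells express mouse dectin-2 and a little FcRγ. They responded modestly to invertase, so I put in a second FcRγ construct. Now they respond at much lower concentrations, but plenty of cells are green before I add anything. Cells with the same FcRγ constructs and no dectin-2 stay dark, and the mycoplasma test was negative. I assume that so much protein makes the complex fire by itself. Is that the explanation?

More likely, your receptor is detecting the culture itself. Every HEK293 cell carries glycans, including high-mannose structures that dectin-2 can bind, and more adaptor can make that weak input visible. Your dark control shows that the receptor is required, but leaves open whether it binds anything.

Before recloning, split the line into plain medium, 25 mM mannose and 25 mM galactose. Mannose occupies the binding site without clustering receptors, while galactose is the nonbinding control. Wait about 48 hours, because old GFP would mask the effect of a brief treatment. Keep the sugars present through a 16-hour mock stimulation, then run flow cytometry. Also confirm that mannose leaves an unrelated response intact, as it can alter metabolism.

If only mannose lowers the background, call it likely self-recognition. This explanation has not been widely tested across lines, and competition cannot tell cell glycans from serum glycans.

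When choosing a promoter, compare how much the single-cell distributions overlap between invertase doses. Extra adaptor can give you brighter cells and a lower EC50 while adding enough noise to reduce the information about dose.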